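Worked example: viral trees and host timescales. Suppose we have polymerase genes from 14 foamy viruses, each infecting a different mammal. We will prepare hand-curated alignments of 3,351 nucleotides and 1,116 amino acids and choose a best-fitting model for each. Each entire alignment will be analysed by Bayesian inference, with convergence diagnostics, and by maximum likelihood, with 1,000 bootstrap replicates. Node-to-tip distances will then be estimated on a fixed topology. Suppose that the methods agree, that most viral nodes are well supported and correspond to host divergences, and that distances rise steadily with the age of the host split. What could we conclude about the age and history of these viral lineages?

We have two observations to explain: the viral branching order largely matches the hosts', and viral distances grow with host divergence times. Let's see what else could produce both.

Could recombination mislead us? We fit one tree to the whole gene, and agreement between methods would not reveal a mosaic, since they use the same sequences. But recombination requires coinfection, and foamy viruses mostly exchange sequence within a host species or between close relatives, most conspicuously in the envelope gene. Exchange within a species barely affects a tree with one virus per host. To overturn our reading, we would need large polymerase segments moving between distant lineages, which should weaken support and scramble the relationship with age. It might disturb a branch, but is unlikely to create this pattern.

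Could viruses have jumped recently between related hosts? That can mimic the branching order, but the jumps would also need to be spaced in step with host divergence times throughout the tree. That is a much less economical explanation, although switching may account for the mismatched nodes. Saturation could also compress our deepest distances, but they keep rising and the protein analysis agrees, so it mainly limits the precision of deep rates.

We can conclude that these viruses have largely co-diverged with their hosts, and that matching lineages are approximately as old as the corresponding host splits. That means tens of millions of years, or roughly 100 million if the matches reach the deepest placental divergences. These dates are borrowed from the hosts, and we should assign them only to matching nodes.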